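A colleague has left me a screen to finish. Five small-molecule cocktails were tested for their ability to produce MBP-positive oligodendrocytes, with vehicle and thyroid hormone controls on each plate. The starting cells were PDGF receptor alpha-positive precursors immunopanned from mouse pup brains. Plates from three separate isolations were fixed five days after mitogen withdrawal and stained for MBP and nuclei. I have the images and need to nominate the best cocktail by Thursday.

Is MBP at day five enough to rank these? I would distrust it if we were converting adipose stromal cells with Sox10 cocktails. Those cells have some MBP before anything is done to them, and Sox10 alone adds O4 and proliferation without completing conversion. There I would need myelin-associated glycoprotein plus morphology, and at least three to four weeks.

But these are precursors from brain, already in the oligodendrocyte lineage, with no transcription factor forced on them. They turn on MBP as they differentiate, normally within days. The usual readout fits, and I can use the images I have.

First, I'll inspect the images for poor focus, debris and lifted cells, recording any exclusions before I look at the treatment labels.

Second, I'll segment the nuclei and leave out condensed or fragmented ones. I'll set one MBP threshold per plate from the background in clearly negative cells, then check by eye that signal is being assigned to the right cell bodies, since membrane sheets can overlap neighbours.

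Third, I'll calculate 100 × MBP-positive cells / intact nuclei for each well, using the same field positions throughout.

Fourth, I'll confirm that thyroid hormone raises that percentage above vehicle on each plate. Some differentiation in vehicle is expected after mitogen withdrawal, and it provides my baseline.

Fifth, I'll average replicate wells and subtract the matching vehicle value within each isolation. That leaves three independent estimates per cocktail, which I'll plot individually with their mean.

Sixth, I'll look at total nuclei and absolute MBP-positive counts, so that a cocktail does not win merely by killing undifferentiated cells.

Finally, I'll nominate the cocktail with the largest consistent gain and acceptable survival. If the top two cannot be separated, I'll report both on Thursday.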